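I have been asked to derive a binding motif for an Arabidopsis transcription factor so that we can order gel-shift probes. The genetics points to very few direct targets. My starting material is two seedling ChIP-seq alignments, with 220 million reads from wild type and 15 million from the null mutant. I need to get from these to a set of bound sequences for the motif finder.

Ordinarily I would run MACS2 once on everything and extract the summits. But with the ChIP this much deeper than its control, internal scaling can leave about half the peaks that smaller random samples would give. A motif built from so few sequences can hardly spare any.

So I'll draw five 22-million-read samples before deduplication (`samtools view -b -s 1.1`, seeds 1 to 5) and call each against the mutant at q = 0.05. Support for this is limited to one factor on early software, so I'll also call the unsampled file, and drop its list if it is shorter.

Could there be further usable sites? I'll get fragment length L from cross-correlation, repeat the sample calls with `-p 0.001 --scale-to large --nomodel --extsize L`, and compute the irreproducible discovery rate for every pair. Only peaks consistently passing 0.01 stay, since raw relaxed lists would swamp the motif with noise.

If the survivors match the strict sample calls, their summits go to the motif finder. Otherwise I'll try other depths. I want ChIP-qPCR confirmation before we order probes.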